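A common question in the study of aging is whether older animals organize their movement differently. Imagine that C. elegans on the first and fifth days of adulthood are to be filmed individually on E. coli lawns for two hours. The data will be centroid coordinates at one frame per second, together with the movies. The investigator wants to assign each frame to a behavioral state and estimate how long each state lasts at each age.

The usual approach is a hidden Markov model with Gaussian emissions. On tracks like these, practical experience says it will return states lasting only seconds. Use Student's t emissions, which give bouts of a minute or two with the procedure below. A t distribution with shared covariance limits the influence of any single frame, although extreme frames are only a possible explanation for the Gaussian failure.

Begin with successive velocities v₁ and v₂. Set the reversal flag r to 1 when v₁·v₂ < 0, and to 0 otherwise. Take acceleration as (v₂−v₁)/Δt and travel direction from v₁+v₂, swapping sum and difference at reversals. Keep speed, acceleration magnitude and radial (sideways) acceleration. Transform each by asinh(value/scale), with scales near 1 µm/s and 1 µm/s². A logarithm would leave speed with a long left tail.

For the transformed features x, give each state a mean μ, covariance C and reversal probability p. With three degrees of freedom, the emission is

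P(x,r) ∝ pʳ(1−p)¹⁻ʳ |C|^(−1/2) (1+q)^(−3),

where q = (x−μ)ᵀC⁻¹(x−μ). Treat radial acceleration as having zero mean and no correlation with the other features. One workable fitting scheme is as follows.

1. Fix the switching probability near Δt/τ, with τ = 86,400 s. This sets a penalty on switching and does not specify the bout length.
2. Fit one state. Add states, up to three, by copying the fastest and slightly raising its mean speed.
3. After each split, iterate forward-backward, updating p, μ and C with transitions fixed and C pooled.
4. After convergence, release both constraints for one pass.
5. Keep the fit with the highest excess entropy, which is the entropy of overall state occupancy minus the mean per-frame state entropy.

To follow more rapid changes, use τ = 300 s and expect bouts of about half a minute. Finally, view the movies at the switches, and compare bout durations between ages using the same τ for both.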